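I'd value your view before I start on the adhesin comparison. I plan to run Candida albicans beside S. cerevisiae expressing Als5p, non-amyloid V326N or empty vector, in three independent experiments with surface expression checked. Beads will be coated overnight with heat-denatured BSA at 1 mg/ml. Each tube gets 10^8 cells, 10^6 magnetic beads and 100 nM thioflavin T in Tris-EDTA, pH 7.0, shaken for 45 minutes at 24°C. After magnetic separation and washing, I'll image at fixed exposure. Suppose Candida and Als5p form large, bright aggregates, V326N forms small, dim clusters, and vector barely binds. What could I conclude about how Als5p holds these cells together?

Let's draw two contacts: cell to bead and cell to cell. Vector barely binds, so attachment depends on Als5p. V326N still attaches but builds only small clusters, so with comparable surface expression, we have a defect mainly in aggregation.

Could thioflavin T disturb the amyloid contacts it reports? It would need to occupy a substantial share of them. At 100 nM, we are below its typical, roughly micromolar binding constants and far below the concentrations at which such dyes inhibit aggregation. Besides, our large aggregates formed with the dye present, so we can set that aside.

Next, a large clump can look brighter simply because it contains more cells, even at fixed exposure. We should therefore compare fluorescence per cell in optical sections or similarly sized clusters. That affects how much weight we give the staining, but leaves the mutant's aggregation defect intact.

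We can conclude that Als5p needs its intact amyloid-forming sequence for robust aggregation, while bead attachment depends much less on it. With higher fluorescence per cell, this supports amyloid-like Als5p assemblies strengthening adhesion, whether by clustering adhesins on each cell or by bridging cells directly. Candida's behaviour is consistent with the same mechanism, though its other adhesins may contribute.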